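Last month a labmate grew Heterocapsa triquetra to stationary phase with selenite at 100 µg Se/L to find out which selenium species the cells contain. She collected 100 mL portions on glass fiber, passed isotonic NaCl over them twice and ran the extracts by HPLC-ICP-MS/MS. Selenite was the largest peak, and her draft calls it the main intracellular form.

That conclusion is premature, since filters and cell surfaces can retain external selenite through saline rinsing. She should harvest again by centrifugation and give the pellet three cold spin washes, each containing 25 mM sodium phosphate in 0.6 M NaCl and 2.4 mM NaHCO₃ (pH 7.5). Phosphate removes more selenite while largely sparing organic selenium.

Few organisms have been checked, so she should compare extracts after successive washes, with and without phosphate, looking for a selenite plateau and stable organic peaks per cell. Her draft should call whatever remains putative, wash-resistant selenite.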